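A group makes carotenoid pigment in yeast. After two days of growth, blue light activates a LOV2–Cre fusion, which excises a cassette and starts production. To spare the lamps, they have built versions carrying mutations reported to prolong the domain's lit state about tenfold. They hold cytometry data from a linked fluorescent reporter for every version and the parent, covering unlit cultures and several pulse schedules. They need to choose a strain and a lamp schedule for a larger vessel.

**Question 1. Which data should they read first?**

They should read the unlit cultures, expecting the mutants to be worse than the parent. Changing recovery often harms the switch too, and two days of irreversible leak could start production early in much of the culture. High fluorescence after illumination would conceal this.

They should compare cultures of equal age and temperature, and measure the conversion ceiling, which plasmid loss may lower. Each strain gets two numbers, its dark fraction and its induction, (light − dark)/(ceiling − dark). Leaky and unresponsive strains are dropped. This tendency is thinly documented and not seen by every lab, so their own two-day dark controls must settle it.

**Question 2. Can they simply make the gaps between pulses ten times longer?**

They cannot, because a large change in isolated LOV2 can shrink to a small one in a fusion. They need induction at 10- and 60-second periods with 10–50% illumination. A truly slower variant gains most on the parent when gaps are long, while a difference in enzyme strength persists when gaps are short.

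**Question 3. How do they turn those data into a schedule?**

For each remaining strain, they solve dp/dt = kon(1 − p) − koff·p for the active fraction p. The rate kon scales with intensity and is roughly 1/s in bright light. With DNA sites saturated, R equals R0 multiplied by the binomial chance that x or more of four subunits are active. They fit koff and R0 by matching 1 − exp(−∫R dt) to induction. This is valid only when leak is negligible.

They then vary x, check that the parent switches off over tens of seconds, and compare strains by koff ratios. Finally, they choose a schedule that reaches their target under every x, and confirm it at the vessel's light intensity and temperature.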